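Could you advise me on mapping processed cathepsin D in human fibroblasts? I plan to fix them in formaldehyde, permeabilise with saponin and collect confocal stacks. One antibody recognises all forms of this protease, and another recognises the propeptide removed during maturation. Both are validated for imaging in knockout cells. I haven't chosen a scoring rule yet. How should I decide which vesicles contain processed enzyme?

Most people would ask first about off-target staining, but your knockout validation covers that.

My concern is that neither reagent positively identifies the thing you want, so you would be inferring it from a signal that isn't there. Probes report only the sites they can reach. For example, amyloid fibrils grown with an amphipol polymer can be plentiful while their usual dye barely glows, possibly because polymer covers the grooves where it binds.

In your cells, a fold or binding partner could shield the propeptide in certain vesicles. You would score those as processed and overestimate maturation. For your antibody this is only a suspicion. However, with another cleaved enzyme, the phosphatase TRAP, total-positive, precursor-negative vesicles appear even in cells with no detectable cleaved form.

Before adopting any rule, find cells or a condition with precursor but no detectable processed cathepsin D on a reducing blot. Don't assume that a protease inhibitor achieves this. Stain and image these alongside your fibroblasts with identical settings, using at least three independent cultures. If the mismatch appears only where processing occurs, your assignment gains support, and you can confirm it by blotting isolated vesicles. If it persists, or you can't find such cells, report vesicles lacking accessible propeptide and leave their form open.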